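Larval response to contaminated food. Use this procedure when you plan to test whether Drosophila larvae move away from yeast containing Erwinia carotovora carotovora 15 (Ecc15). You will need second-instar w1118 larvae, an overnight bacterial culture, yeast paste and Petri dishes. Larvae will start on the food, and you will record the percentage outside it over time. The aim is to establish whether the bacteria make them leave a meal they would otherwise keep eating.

1. Pour LB agar plates, or use apple agar. This choice matters most, because larvae rapidly escape Ecc15 food on these media and stay on it on plain agar or agarose. The bacteria probably need the extra nutrients to make aversive cues, although an effect of the plate on the larvae has not been excluded.
2. Pellet the overnight culture and resuspend it in PBS at OD600 200. Keep the cells alive, since heat-killed ones cause no escape.
3. Combine 100 µL with 0.5 g of yeast for a nominal OD600 of 40. At OD600 5–10 the response starts more weakly, and nearly complete departure can take up to a day.
4. Make clean yeast with PBS alone, so that you can distinguish avoidance from wandering.
5. Dispense 100 µL patches and leave them for 30 minutes at room temperature. This pause gives good results, but it is unknown whether you could skip it.
6. Put larvae on the patches and count for 2.5 hours. On LB, expect them to start leaving Ecc15 within minutes and more than 80% to be gone by the end, while clean yeast retains its larvae.
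7. If you also offer a choice between patches, score at 120 minutes as well as early, because no preference is visible at 20 minutes.
8. Before interpreting any negative from a plain arena, run both foods on that arena and on LB together. This separates a missing response from a hidden one.

Is a nutrient plate sure to bring out escape? It does so for this strain and larval stage with live, stationary-phase Ecc15 in yeast, but there is no guarantee for log-phase cultures, other stages or other Erwinia. Some bacteria, including E. coli, cause no rapid escape even on LB.

If larvae stay on both plates, verify the dose and run a standard Ecc15 positive control on LB before concluding anything. If they keep to clean yeast and leave contaminated food equally on both, either plate will do. If they leave it only on LB, use nutrient plates from then on.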